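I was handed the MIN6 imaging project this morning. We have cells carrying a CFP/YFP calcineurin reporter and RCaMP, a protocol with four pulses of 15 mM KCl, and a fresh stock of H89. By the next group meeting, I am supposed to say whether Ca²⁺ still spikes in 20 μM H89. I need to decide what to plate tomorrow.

What would a flat RCaMP trace tell me? Very little, because with a Kd near 1 μM it can miss spikes that survive H89. I need YC-Nano50, whose Kd is about 50 nM. Its colors clash with the calcineurin reporter, so I'll plate sister dishes expressing only YC-Nano50 and RCaMP.

Both sets get identical pulses, with and without H89. Once both indicators track every control pulse, I'll score reversible, pulse-locked YC-Nano50 rises exceeding buffer-only exchanges. If only YC-Nano50 responds under H89, I'll report that spikes persist in parallel cells and RCaMP misses them.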